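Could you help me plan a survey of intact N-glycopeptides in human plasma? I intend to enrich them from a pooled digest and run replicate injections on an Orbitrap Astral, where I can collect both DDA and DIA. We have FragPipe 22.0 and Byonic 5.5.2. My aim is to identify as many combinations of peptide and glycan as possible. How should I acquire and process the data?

A library search of DIA data can report only what is in the library. For samples like yours, FragPipe 22.0's default glyco-N-DIA workflow leaves nearly half of the DDA glycopeptide identifications out of that library, so plan to search the DIA spectra themselves.

Collect four replicates over m/z 955–1655, using 3 Th windows and 30% normalized collision energy. Give the files to Byonic with a plasma protein database, and have it compute up to two precursors per scan from MS1. Allow 10 ppm for precursors and 20 ppm for fragments. Filter every run to a 1% peptide false discovery rate, and keep glycopeptides seen at least twice among the four.

Expect roughly double the library's unique matches per run, although database size and differing error control may account for some of that. The peptide filter does not validate glycans, so examine the peptide-containing Y ions and monoisotopic peak of any hit you rely on. Byonic also misses about 40% of library hits, so present its list as your main survey without calling unlisted glycoforms absent.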